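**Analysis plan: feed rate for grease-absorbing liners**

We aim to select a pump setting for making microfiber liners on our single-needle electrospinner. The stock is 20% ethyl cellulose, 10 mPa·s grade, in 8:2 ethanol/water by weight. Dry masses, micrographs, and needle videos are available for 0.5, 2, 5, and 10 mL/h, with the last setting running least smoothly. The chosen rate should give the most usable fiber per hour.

Declaring 10 mL/h the limit would miss the recovery expected at 100–150 mL/h, where porous, bead-free fibers form more uniformly than at slow feeds. We will therefore add 30, 60, 100, and 150 mL/h in a fume hood, continuing past poor runs. A cone that retracts into the needle will not count as failure. Ten-minute collections will be vacuum-dried, weighed, and examined by electron microscopy. We will select the fastest rate giving steady jetting and separate, unbeaded fibers, confirming it by repetition because this window is established for only one setup.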